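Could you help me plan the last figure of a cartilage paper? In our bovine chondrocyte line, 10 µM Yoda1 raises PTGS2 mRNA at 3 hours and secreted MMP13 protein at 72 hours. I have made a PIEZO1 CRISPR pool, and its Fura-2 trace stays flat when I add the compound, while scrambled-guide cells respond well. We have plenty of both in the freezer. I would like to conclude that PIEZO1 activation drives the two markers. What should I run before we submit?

Measure both markers in the knockout itself, above all MMP13 at 72 hours. Your flat trace covers minutes of channel activity, whereas three days may let Yoda1 act by other routes. Its slow effects often vanish with PIEZO1, even after four days, but a protein change can partly survive when early transcripts are clearly blunted. Labs have had mixed results, so let your chondrocytes decide.

1. Treat knockout and scrambled-guide cells together, each with time-matched vehicle, in at least three independent experiments. Compare their baselines too.
2. Genotype the pool and keep passages low. At every passage used, confirm that the calcium response is absent up to your top dose.
3. Check that the knockout still responds to unrelated stimuli, such as ATP for calcium and IL-1β for MMP13.
4. Collect early RNA and late protein at several doses. A tidy dose response alone does not show specificity.
5. For each endpoint, calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means full dependence and one means none. Give a confidence interval, since R is unstable when controls barely respond, and test the genotype-by-treatment interaction, matched by experiment.
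6. Confirm the result with PIEZO1 siRNA. Use an intracellular chelator such as BAPTA-AM to ask whether the early response needs calcium.

Build the figure around doses and endpoints with a strong control response and a low R, and credit PIEZO1 only with the portion that its removal eliminates.

If some MMP13 induction remains, the editing has not necessarily failed. Yoda1 may have another route, or the pool may contain functional cells. Repeat the treatment in validated null clones before calling the remainder off-target, and do not assume that it would also appear under mechanical loading.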